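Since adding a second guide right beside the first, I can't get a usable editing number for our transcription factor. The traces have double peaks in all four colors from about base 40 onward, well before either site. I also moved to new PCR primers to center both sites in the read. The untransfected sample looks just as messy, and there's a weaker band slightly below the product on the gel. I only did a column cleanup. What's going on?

Your new primers are most likely amplifying a second product, the lower band, which survives column cleanup and gets sequenced alongside your target. The messy untransfected sample rules out the guides.

1. Run the remaining PCR on a 2% gel until the bands separate well, then excise and sequence the correct one. A clean trace confirms the cause.
2. For future samples, raise the annealing temperature by 2 to 4 °C, or return to the old primers if they cover both sites.
3. If the band persists, sequence it. Clean reads up to base 40 could mean a shared start followed by a splice variant, so move a primer into the skipped region.

Recheck the untransfected trace before quantifying, and keep both sites at least 80 bases from the sequencing primer.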